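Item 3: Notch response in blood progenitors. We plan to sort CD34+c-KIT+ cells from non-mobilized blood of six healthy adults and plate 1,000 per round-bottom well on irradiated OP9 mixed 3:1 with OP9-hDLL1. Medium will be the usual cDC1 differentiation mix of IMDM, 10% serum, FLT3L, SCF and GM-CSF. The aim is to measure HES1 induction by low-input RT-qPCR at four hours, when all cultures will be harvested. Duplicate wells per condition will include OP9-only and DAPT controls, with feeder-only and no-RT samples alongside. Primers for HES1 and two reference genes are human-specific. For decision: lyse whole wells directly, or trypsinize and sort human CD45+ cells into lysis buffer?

A progenitor dropped into one of these wells sinks towards the centre and meets a feeder layer in which one cell in four carries human DLL1. Settling uses part of the four hours, but the round bottom gathers the cells onto the stroma, and HES1 is a direct Notch target that can rise within an hour or two of contact. Some cells will touch ligand later than others, which may soften the average response without invalidating it. Serum, cytokines and the initial sort may also affect HES1, but the OP9-only wells share those exposures, and DAPT tests dependence on gamma-secretase.

If that cell is then trypsinized, it is pulled off its ligand and spends perhaps an hour being washed, stained and queued for sorting. HES1 mRNA has a half-life of tens of minutes, so much of the induced signal could disappear. EDTA in the trypsin can also activate Notch without ligand, potentially raising the controls. Meanwhile, each transfer loses some of a population that began at only 1,000 cells. Sorting would thus add both noise and a plausible bias.

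With direct lysis, the transcript is captured as it stood at four hours, mixed with a large excess of mouse RNA. Mouse Hes1 should not register with human-specific primers, and the feeder-only samples will reveal any cross-reaction. Both reference genes are also read only from the human cells, so feeder RNA does not distort normalization, and the no-RT samples cover genomic DNA. Four hours is too short for appreciable division or differentiation, so there is no new human population that needs separating. The medium's longer-term ability to generate cDC1s is equally irrelevant, since every culture ends that day.

The one remaining hazard is removal of the medium, when loosely attached progenitors could leave with it. Lyse the whole wells directly, first giving the plate a brief spin and drawing off the medium gently from the side, leaving a small, equal volume over the cells before adding lysis buffer.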